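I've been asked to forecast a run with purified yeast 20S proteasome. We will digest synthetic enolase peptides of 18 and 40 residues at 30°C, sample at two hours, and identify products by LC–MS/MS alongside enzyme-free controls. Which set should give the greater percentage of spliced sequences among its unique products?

My first impulse is to count fragment pairings, which favours the long set. But this percentage pools different kinds of product, in proportions that vary between sets. When one kind has a much higher hit rate, whichever group holds more of it comes out ahead. Protein interaction predictors can win benchmarks that way, by guessing that proteins bind themselves, which is true comparatively often, without being any better at finding partners.

My high-rate class would be products that keep the substrate's first or last residue. In constitutive proteasome digests about half of those are spliced, compared with roughly 13% of the others, probably because one cut suffices to free an end fragment. A 40-mer still has just two ends. I therefore expect the 18-mers to lead, without being intrinsically better splicing sequences. For yeast that is only a suspicion.

To settle it, I'll score terminal and internal products separately in a pilot. The terminal proportion should fall with length while each class's spliced share holds roughly steady. Our controls won't catch synthesis impurities that look spliced only once cut, so I'll search the starting peptides for deletions and other faults, remove products with the same junctions, and confirm the important survivors from an independent synthesis.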